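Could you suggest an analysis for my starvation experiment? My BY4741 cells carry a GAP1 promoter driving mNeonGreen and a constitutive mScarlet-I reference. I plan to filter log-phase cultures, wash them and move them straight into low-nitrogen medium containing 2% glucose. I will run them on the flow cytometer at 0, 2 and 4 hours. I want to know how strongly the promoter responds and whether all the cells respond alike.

Divide green by red in each cell, as you normally would.

With a sudden starvation, the first thing I look at is the carbon source. When BY4741 goes abruptly from glucose into carbon-free or minimal ethanol medium, even constitutive mNeonGreen turns dim and uneven while mScarlet-I holds up, so the ratio can suggest differences in promoter activity that do not exist. Your cells keep 2% glucose throughout. Nitrogen limitation with glucose present produces no clear split in pH or reporter signal within 8 hours, and you finish at 4. Your reference can therefore do its usual job of correcting for differences in general expression.

Gate single cells, use an untagged strain to estimate background, and correct spillover with single-colour controls. Keep the detector settings fixed across the time course. Wash a parallel culture in the same way and return it to nitrogen-replete medium, so that you can separate the response from the handling.

Report the change in median green/red against that control as the strength of induction, and use the shape of the ratio distribution to judge whether the cells respond alike.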